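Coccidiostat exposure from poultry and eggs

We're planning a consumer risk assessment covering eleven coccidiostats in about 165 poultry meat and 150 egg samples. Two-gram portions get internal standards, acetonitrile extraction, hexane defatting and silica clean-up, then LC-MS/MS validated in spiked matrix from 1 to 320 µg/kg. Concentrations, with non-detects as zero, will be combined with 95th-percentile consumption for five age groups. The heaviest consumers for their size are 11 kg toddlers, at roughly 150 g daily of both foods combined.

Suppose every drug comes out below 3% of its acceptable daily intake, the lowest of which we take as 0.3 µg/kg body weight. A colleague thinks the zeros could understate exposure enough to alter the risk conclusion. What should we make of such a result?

A method validated down to 1 µg/kg leaves each non-detect somewhere between zero and that level, which caps what the zeros can hide. If every sample concealed the full 1 µg/kg, an 11 kg toddler eating 150 g would take in about 0.014 µg/kg body weight extra per day. That is roughly 4.5% of the lowest acceptable daily intake. Added to your result, it leaves every drug below about 8%, with smaller additions for other age groups.

The zeros can therefore lower the estimate, but cannot alter the conclusion. Report both bounds and conclude that exposure to each drug from these foods is well within acceptable limits.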